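Cross-linking gelatin peptides with phosphate as the base

When K₂HPO₄ is the base for cross-linking gelatin peptides with an anhydride oligomer, the mixing method affects the stiffness of the swollen gel. Direct mixing, in which you combine base with oligomer, add peptide last and vortex briefly, gives weaker gels. Premix the peptide and phosphate instead, which gives stiffness comparable to gels made with the organic base N-methylpiperidin-3-ol (NMPO). With NMPO, direct mixing works just as well as premixing.

This holds for hand-cast gels of 15% Collagel peptide and 3.5% oPNMA-10 oligomer. The outcome with other gelatins, without dimethylformamide (DMF), or with phosphate added last is not established.

Concentrated phosphate forms a white precipitate in the peptide solution, which clears with thorough mixing. Cross-linking before it clears may explain the weak gels, but this has not been shown.

1. Add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% (w/v) aqueous peptide, giving 174 mM phosphate in the premix. Do not substitute K₃PO₄, which gives weaker gels even when premixed.
2. Mix thoroughly for at least 30 s, until clear.
3. Add 200 µL of 7% (w/v) oligomer in DMF, shake for 5 s and let it set in a flat-bottomed glass vial. This halves the premix concentrations.
4. Dry for two days at ambient conditions and one day at 600 mbar, then wash in phosphate-buffered saline for three days.

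With this recipe, allow about three times as long for gelation as with NMPO, or roughly seven minutes to reach a storage modulus of 1 kPa at 20 °C.

For extrusion printing, a workable premix is 900 µL of 33.3% peptide with 100 µL of 1.04 M K₂HPO₄. Once it is clear, mix in 1 mL of 7% oligomer and load the syringe. A typical wait is 12 minutes, followed by a printing window of at least 70 minutes. Gelation speed depends on the base, so start when a test strand holds its shape.

To check your material, cast three gels each with premixed phosphate, directly mixed phosphate and NMPO, then compare swollen stiffness. If premixing beats direct mixing, keep it. If all match, use either order. If both phosphate sets are weak, revisit base dose and cure time. If you cannot check, premix until clear and add the oligomer last.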